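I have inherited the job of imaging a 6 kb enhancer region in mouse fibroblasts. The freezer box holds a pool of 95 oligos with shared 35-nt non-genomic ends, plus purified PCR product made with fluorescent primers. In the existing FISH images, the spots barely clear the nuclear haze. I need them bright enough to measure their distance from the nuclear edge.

Ordinarily I would order one labelled secondary per end, but that fills only half the sites. Both PCR strands hybridize, and the second displays the reverse complements of the first one's flanks. So I need four secondaries, both flanks in both orientations, with the primer dye at each end. That lifts my average ceiling from three dyes per strand to five. Some will anneal to each other, yet I still expect a net gain. I'll denature them with the probe and hybridize once, checking against two at equal exposure because fibroblasts need their own validation.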